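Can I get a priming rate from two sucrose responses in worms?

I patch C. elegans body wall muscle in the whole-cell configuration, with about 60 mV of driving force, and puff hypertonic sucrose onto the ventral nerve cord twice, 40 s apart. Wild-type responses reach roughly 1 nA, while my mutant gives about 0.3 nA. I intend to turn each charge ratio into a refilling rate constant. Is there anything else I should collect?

Best answer: Collect an access resistance reading ahead of every puff. Insert a 5 mV negative step about 100 ms beforehand, then divide 5 mV by the height of the capacitive transient in nA to get MΩ.

Your conversion assumes that the electrode sees both responses equally well. Yet one sucrose exposure can leave access resistance around twice as high for the next, which makes recovery look slower. That estimate rests on little evidence and may not carry over to worms, so your readings must decide.

Suppose the uncompensated resistance gains 12 MΩ. A fully restored response would have a relative peak of 1/(1 + first peak × resistance gain/driving force), or 0.83 for wild type and 0.94 for your mutant. The effect on charge is usually milder, but it could mask part of a mutant defect.

List both resistances and their ratio for each strain, and compensate if you can. Where current times uncompensated resistance is substantial, see whether your conclusion holds after dividing each sample by (1 − voltage error/driving force). I would publish the raw ratios as relative recovery at 40 s and leave out the rate constant.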